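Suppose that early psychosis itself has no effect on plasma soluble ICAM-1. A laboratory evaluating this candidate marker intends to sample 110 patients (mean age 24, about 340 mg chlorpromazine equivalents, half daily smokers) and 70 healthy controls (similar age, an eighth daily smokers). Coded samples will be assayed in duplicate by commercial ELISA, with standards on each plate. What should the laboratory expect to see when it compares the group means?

With no illness effect, similar ages and a coded assay, the obvious expectation is equal means. However, smoking raises soluble ICAM-1, by roughly 20 to 40% in daily smokers, and the groups differ in smoking prevalence by about 38 percentage points. That predicts a patient mean roughly 7 to 15% higher. Assuming between-person variation of around 30%, the standard error of the difference is about 5%, so this gap could well reach significance. Antipsychotics might contribute too, though less predictably. The laboratory should compare non-smokers separately and adjust for cigarette consumption, which should shrink the gap. In the unadjusted comparison, expect higher levels in patients even though psychosis contributes nothing.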